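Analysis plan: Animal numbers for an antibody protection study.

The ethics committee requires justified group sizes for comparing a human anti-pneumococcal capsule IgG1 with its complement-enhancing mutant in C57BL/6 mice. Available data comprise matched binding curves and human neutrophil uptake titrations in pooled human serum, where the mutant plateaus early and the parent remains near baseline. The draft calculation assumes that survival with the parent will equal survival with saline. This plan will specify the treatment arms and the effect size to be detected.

An Fc mutant's measured advantage depends on which species supplies the complement. A parent near baseline in human serum may promote uptake in mouse serum and protect mice, so equating it with saline risks an underpowered study.

Before fixing numbers, we will titrate both antibodies twofold from 8 µg/mL with human neutrophils in 2.5% C57BL/6 serum and 2.5% IgG/IgM-depleted human serum. Each serum will have antibody-free, irrelevant IgG1 and heat-inactivated controls (56°C, 30 minutes), the last covering both antibodies.

Using raw mean fluorescence, we will calculate each serum's parent-to-mutant concentration ratio at equal uptake, or its lower bound. If the mouse ratio is smaller, we will power for a smaller survival difference, allowing for partial protection by the parent. Supporting evidence is sparse and the ratio is not a validated dose predictor, so a pilot will inform the survival assumptions.

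Arms will receive irrelevant IgG1, mutant, equal-dose parent or threefold-dose parent. Endpoints will be bacteremia and survival. Each sex will be sized and analyzed separately, because protection may be weaker in males.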